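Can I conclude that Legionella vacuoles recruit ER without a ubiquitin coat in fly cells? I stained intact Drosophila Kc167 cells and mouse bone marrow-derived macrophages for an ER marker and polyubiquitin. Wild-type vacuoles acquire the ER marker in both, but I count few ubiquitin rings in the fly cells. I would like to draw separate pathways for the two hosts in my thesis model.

First show that you could see a coat in those fly cells. Your antibody also stains cytosolic polyubiquitin, and a coated vacuole in bright cytosol may show no ring.

Don't assume that happened, either. Kc167 masking is an open question, and labs get conflicting results with U937. Usually, intact U937 cells and marrow macrophages score well, at around 55–80% positive.

Test it by imaging wild type beside dotA in intact cells of both hosts, keeping settings identical and unsaturated. If the controls separate, trust intact counts.

If glowing cytosol obscures wild type, gently break both hosts in cold, isotonic, detergent-free buffer containing protease and deubiquitinase inhibitors. Clear the nuclei at low speed, spin the supernatant onto coated coverslips, fix, and stain. Count at least 100 membrane-marked vacuoles per replicate, making sure that macrophage scores hold and dotA stays negative.

A vanishing gap points to masking and undercuts your model. A lasting gap calls for checks on timing, damage, ubiquitination, and vacuole loss. While background interferes, write that recruitment could not be reliably assessed.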